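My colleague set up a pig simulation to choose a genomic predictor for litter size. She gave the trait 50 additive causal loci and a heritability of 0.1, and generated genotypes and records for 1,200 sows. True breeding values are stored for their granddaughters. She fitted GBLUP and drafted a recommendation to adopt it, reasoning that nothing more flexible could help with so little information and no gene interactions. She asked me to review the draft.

The recommendation is premature, because a tuned random forest can win in exactly this setting. GBLUP assigns every marker equal prior variance, whereas trees can concentrate on the few regions that dominate a 50-locus trait. Her small herd and low heritability favour that advantage. She should tune a forest on a separate replicate, fit both models to about 20 shared replicates, and report paired differences in correlation with the granddaughters' true values, with a standard error. Any gain will probably be modest, and she should expect it to disappear as loci are added.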